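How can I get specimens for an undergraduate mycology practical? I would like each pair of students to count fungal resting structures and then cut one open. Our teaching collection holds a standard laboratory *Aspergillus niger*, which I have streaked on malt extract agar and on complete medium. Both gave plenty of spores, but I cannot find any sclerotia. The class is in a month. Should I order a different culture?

Add 1% (v/v) Triton X-100 to your malt extract agar before buying anything. The common laboratory strain looks incapable on ordinary plates, yet this detergent can bring up sclerotia around every colony. Leave out the complete medium, since induction fails on that and on minimal medium. Spread about 25–100 conidia per 9 cm plate and allow six days at 30°C. Students can then count sclerotia at the margins of well-separated colonies and divide by the number of those colonies. Responses vary between strains, so rehearse once with your own stock.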